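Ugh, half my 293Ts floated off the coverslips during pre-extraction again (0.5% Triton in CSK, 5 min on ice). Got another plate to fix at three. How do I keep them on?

For the three o'clock plate, skip the separate pre-extraction and fix first: 4% PFA for 10 to 15 minutes at room temperature, then 0.5% Triton for 5 minutes. That usually works for gamma-H2AX, 53BP1 and RAD51 foci. If soluble background is a problem, try 2 to 4% PFA containing 0.1 to 0.2% Triton for 15 minutes, which gives partial extraction as it fixes.

If you need true pre-extraction, say for RPA or chromatin-bound PCNA, drop to 0.1 to 0.2% Triton in CSK for 1 minute on ice. Then gently add an equal volume of 8% PFA straight into the well, so you never aspirate from extracted, unfixed cells, and leave it for 15 minutes. Try one coverslip and check it under the microscope before committing the rest.

Either way, pipette slowly down the wall, avoid the vacuum and rocker, and use PBS with calcium and magnesium for any rinse.

Next time, coat the coverslips with 0.1 mg/ml poly-D-lysine for 30 to 60 minutes, rinse well with water, and seed two days ahead to reach 50 to 70% confluence. Crowded 293Ts peel off in sheets.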